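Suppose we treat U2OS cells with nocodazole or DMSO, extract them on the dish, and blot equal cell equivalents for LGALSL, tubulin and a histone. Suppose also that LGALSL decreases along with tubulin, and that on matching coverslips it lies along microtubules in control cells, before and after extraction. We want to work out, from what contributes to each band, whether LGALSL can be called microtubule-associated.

A residue band sums all the protein that resists detergent. After correction to the histone, write it as R = M + S, where M is held on microtubules and S on other structures.

Subtracting the DMSO value from the nocodazole value gives:

ΔR = ΔM + ΔS

Removing microtubules makes ΔM negative for an associated protein. The band therefore weakens unless a gain in S cancels or exceeds that loss. This is how a true binder can escape detection. Dynein rises in U2OS residues after nocodazole, probably through recruitment to the nuclear envelope, although the share at other sites is unsettled.

For LGALSL, ΔR is negative, so no gain elsewhere has hidden the loss. The blot alone cannot say which structure held the protein, but the coverslips place it on microtubules, showing that M is a real part of the signal.

The ordinary calculation therefore applies:

Fraction lost = 1 − R(nocodazole) / R(DMSO)

Report that fraction beside the one for tubulin, and accept LGALSL as microtubule-associated.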